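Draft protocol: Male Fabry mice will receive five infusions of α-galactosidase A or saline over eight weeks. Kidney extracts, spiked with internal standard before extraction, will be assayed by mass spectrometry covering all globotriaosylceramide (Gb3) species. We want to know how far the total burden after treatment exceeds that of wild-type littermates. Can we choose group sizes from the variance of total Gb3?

Comments: Uneven recovery is the obvious worry, but the early spike corrects for it.

The endpoint merges components, and those that stay put can disguise a large fall in others. In inflamed mouse lung, overall dendritic cell counts can even hold level during depletion, because one subset expands as others disappear.

In kidney, enzyme lowers non-hydroxylated Gb3 while mono- and di-hydroxylated forms persist. Ranking preparations would therefore call for the non-hydroxylated sum, with the other classes reported separately. But that distortion matters when the total stands in for enzyme performance. You are asking how much excess lipid remains, and resistant lipid counts fully toward that. Proceed as drafted.

1. Estimate the variance of total Gb3 between mice.
2. Choose group sizes for the precision you need.
3. Report the treated to wild-type ratio of protein-normalized totals, with its confidence interval.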